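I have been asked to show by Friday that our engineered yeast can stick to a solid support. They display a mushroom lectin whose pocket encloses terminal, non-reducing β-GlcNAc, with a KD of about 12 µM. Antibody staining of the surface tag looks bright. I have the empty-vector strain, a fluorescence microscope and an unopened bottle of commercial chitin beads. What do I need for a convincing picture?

Ordinarily I would rinse the beads and add cells, but that could leave them bare even with a working lectin. Each long chain has one suitable end, possibly buried, and avidity needs several within reach. I will first partially digest the beads with chitinase to create more ends, then wash away the competing sugars released. Both strains go on both digested and untreated beads. End scarcity is an inference from limited evidence, so I will run a time course and keep the mildest treatment that distinguishes the strains while leaving beads intact.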